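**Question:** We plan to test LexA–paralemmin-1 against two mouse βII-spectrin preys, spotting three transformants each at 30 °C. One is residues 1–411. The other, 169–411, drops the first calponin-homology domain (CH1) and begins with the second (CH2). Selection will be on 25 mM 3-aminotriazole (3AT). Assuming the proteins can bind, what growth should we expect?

**Best answer:** Your comparison tries only one depth of deletion. When part of a system restrains the rest, a modest removal can leave the restraint in place, and you underrate what remains. Removal needn't act in proportion, either. Some virus-infected mice survive worse with one T-cell subset depleted than with both depleted, for unknown reasons, though that is only a likeness of pattern.

Both your preys keep CH2's first helix, which probably masks the paralemmin-1 site. Expect nothing from 1–411. The 169–411 prey is only weakly active and could easily be blank on your plates, leading you to dismiss a real two-hybrid interaction.

Deleting CH1 doesn't go far enough. Add 185–411, which deliberately starts within CH2, just past the helix. Losing those sixteen residues allows growth at 100 mM 3AT. Keep 169–411 as its matched comparison, blot the weak preys, and replace your single concentration with a series from 0 to 200 mM that includes 1, 2, 5 and 10.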